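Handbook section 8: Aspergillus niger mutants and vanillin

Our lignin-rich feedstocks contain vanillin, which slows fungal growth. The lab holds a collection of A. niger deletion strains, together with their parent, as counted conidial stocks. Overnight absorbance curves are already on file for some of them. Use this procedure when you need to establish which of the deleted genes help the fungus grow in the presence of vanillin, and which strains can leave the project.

A list drawn from absorbance curves alone may label sensitive strains as normal. With furfural, some Neurospora deletions grow poorly on agar while resembling wild type in wells. That evidence is narrow and may not extend to Aspergillus or vanillin, so compare the formats before trusting either.

1. Titrate vanillin against the parent separately on agar and in liquid. Select a moderate dose and a strong one that still permits recovery, because a defect may appear at just one. Match any solvent in the controls.
2. Hold the carbon source constant, as it can shift tolerance.
3. Spot equal numbers of conidia from every strain onto control and vanillin agar. Include the parent each time and make three independent replicates, so that variation can be estimated.
4. Measure radii over several days. Log when growth starts and fit the rate from then onward, so that a late start is not mistaken for slow extension.
5. Compute S = (mutant rate with vanillin / mutant rate without) / (parent rate with vanillin / parent rate without). This corrects for generally poor growth, and S below one signals sensitivity.
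6. Read parallel microplates every 15 minutes for about 20 hours, or longer if the parent needs it. Subtract matched blanks and initial absorbance to remove background.
7. Report lag delay as treated minus untreated time to detectable growth, and inhibition as 1 − treated/untreated final absorbance. Either can change alone, which curve area would obscure.
8. Base thresholds on the spread of parent replicates. Retain anything reproducibly sensitive on any score. A strain leaves the project only when negative in both formats, since neither is known to catch everything.
9. Count germinated conidia at four and six hours to locate early defects, adding later counts if the parent is slower.
10. Complement each hit in the assay that found it, to tie the defect to the gene. Recheck on real feedstock, and test whether constitutive expression improves tolerance.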